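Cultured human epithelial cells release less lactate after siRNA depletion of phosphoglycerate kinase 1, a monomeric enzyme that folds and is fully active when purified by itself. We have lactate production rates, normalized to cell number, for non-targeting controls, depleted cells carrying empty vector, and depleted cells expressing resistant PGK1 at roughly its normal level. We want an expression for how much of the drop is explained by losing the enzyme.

Start with what produces each rate. Let C be the control rate, S the reduction caused by losing PGK1, and O the reduction from unintended siRNA effects. If the reductions are approximately additive, the knockdown rate is K = C − S − O.

Resistant cDNA leaves O unchanged and reverses some fraction f of S. The add-back rate is therefore R = K + fS, giving

(R − K)/(C − K) = fS/(S + O).

This ratio estimates the on-target share only when f is near one. For a subunit of an obligate complex, scarce partner can hold f near zero despite good expression. A low ratio would then be ambiguous, and the partner would need to be co-expressed.

PGK1, however, folds and works alone. Restoring its normal amount should restore its activity, so f is near one and the three existing groups suffice.

Calculate (R − K)/(C − K) and estimate its uncertainty across independent experiments. A value near one supports a specific effect, while a value near zero points toward unintended effects of the siRNA.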